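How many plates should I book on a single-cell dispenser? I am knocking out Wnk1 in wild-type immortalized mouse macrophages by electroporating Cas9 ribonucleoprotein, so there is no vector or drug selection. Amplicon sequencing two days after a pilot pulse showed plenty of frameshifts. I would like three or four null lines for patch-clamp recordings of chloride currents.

Switch to a parent line deficient in ASC, NLRP3 or caspase-1 before you book anything. Your recordings are unlikely to need the inflammasome, and keeping it may cost you every null. Cells without WNK1 compensate poorly for chloride and potassium loss, which favors NLRP3 activation and probably pyroptosis during outgrowth. Electroporation and gentle dispensing leave that pressure in place, and early frameshifts do not tell you which cells will survive.

You can also disable one of those genes yourself, then verify that LPS plus nigericin no longer releases IL-1β.

Next, edit Wnk1 and dispense enough wells to recover 30–40 colonies. Budget for about one null per five colonies. That estimate rests on thin evidence, so adjust it after genotyping your first plate. Confirm by sequence and western blot, and record from control clones of the same deficient parent.

Should you need inflammasome signaling, expand floxed Wnk1 CreERT2 macrophages, give 4-hydroxytamoxifen for 48 hours, verify protein loss and patch promptly without cloning.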